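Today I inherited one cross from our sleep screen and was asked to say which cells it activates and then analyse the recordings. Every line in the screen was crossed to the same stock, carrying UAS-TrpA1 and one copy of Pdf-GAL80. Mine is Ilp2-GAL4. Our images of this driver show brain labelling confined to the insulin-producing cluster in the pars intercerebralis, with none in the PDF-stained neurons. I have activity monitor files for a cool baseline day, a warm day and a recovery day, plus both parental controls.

A hasty write-up would call every change on the warm day an effect of activation, although heat alters fly sleep by itself. The parental controls will have to take care of that.

First I need the cell list. I would distrust a paper subtraction if I were counting on GAL80 to turn off part of the driver's pattern. It inhibits GAL4 by binding it, so a strongly driven cell can stay on, and I would need images of the exact combination. But this driver doesn't label PDF neurons in the first place. There is no GAL4 there to escape repression, and the insulin-producing cells lie outside the Pdf pattern. The usual prediction holds, and the activated brain cells are the insulin-producing cluster. A second GAL80 copy would have nothing to remove.

So I'll proceed normally.

1. I'll match monitor channels to genotypes and check the incubator log for the times of the temperature shifts.
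2. I'll exclude flies that died before the recovery day ended, using one rule for all groups.
3. I'll score sleep as any stretch of at least five minutes without a beam crossing, and total it separately for day and night.
4. For each fly, I'll calculate warm-day sleep minus baseline sleep over matching hours.
5. I'll compare that change with each parental control, correcting for multiple comparisons and giving confidence intervals. I'll call it an effect only if it differs from both in the same direction.
6. I'll check beam crossings per waking minute, so that I don't mistake sluggish movement for sleep.
7. I'll look at the recovery day for reversal or rebound.

In the report I'll give the full genotype and describe the experiment as activation of Ilp2-GAL4 cells.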